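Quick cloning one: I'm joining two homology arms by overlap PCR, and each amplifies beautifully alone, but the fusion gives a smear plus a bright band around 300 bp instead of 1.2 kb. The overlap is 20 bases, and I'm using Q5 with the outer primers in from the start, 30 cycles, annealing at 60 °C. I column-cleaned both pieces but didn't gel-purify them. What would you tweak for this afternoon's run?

I'd gel-purify both arms and let them fuse before adding the outer primers. The 300 bp band is most likely a mispriming product that outcompetes the fusion, helped by leftover inner primers or short products that survived the columns.

Mix the arms equimolar, about 10 to 20 ng each in 50 µl, since excess template encourages smearing. Run 10 to 12 cycles without primers, using 98 °C for 10 seconds, 60 °C for 20 seconds and 72 °C for 40 seconds. Check the Tm of the overlap alone, and lower the annealing temperature if it's AT-rich. Confirm too that the inner primer tails really create matching ends in the right orientation.

Then put 1 to 2 µl into a fresh reaction with the outer primers at 0.5 µM for 20 to 25 cycles. Use the NEB calculator for annealing, because 60 °C is often too low for Q5, and run a gradient from about 62 to 70 °C. Add GC enhancer if the arms are GC-rich.

Include each arm alone with both outer primers. If either gives the 300 bp band, that confirms mispriming, and nested primers should help. Even a faint 1.2 kb band is enough to excise and clone.

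If it still fails, extend the overlap to 30 to 40 bases, or assemble both arms directly into your vector by HiFi, provided they have vector overlaps.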